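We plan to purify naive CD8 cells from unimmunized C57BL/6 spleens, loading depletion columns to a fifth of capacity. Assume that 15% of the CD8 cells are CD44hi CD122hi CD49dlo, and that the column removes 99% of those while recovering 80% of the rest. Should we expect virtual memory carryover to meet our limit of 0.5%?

Overloading is the common fear, but you are well below capacity. A subtler issue is that you equate a marker profile with one cell type, and profiles can be shared. Certain worm promoters called excretory-cell-specific, for example, also act in other embryonic tissues.

Your gate can likewise include Ly49+ regulatory CD8 cells, overstating virtual memory numbers by an amount that varies with age and genotype. Experience differs between labs, so people comparing such groups should check by splitting on Ly49.

You, however, need only a ceiling. Of 100 starting cells, 0.15 gated cells remain alongside 68 others, giving about 0.2%. If some are regulatory cells, true virtual memory carryover is lower still. Expect to pass, and run your ordinary purity stain with the gate unchanged.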